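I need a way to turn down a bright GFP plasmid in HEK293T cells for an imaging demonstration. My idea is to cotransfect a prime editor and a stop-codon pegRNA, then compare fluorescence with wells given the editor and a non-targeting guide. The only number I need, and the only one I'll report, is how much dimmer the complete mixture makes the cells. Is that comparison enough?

Extra controls would matter if I were crediting the dimming to editing, since a targeted nickase with no reverse transcriptase can leave a plasmid reporter modestly dimmer than a non-targeted editor does. But I'm asking what the entire treatment achieves, and any loss that happens without an edit belongs in that total. The non-targeting guide is the right comparison. I'll keep DNA amounts equal, calculate one minus the ratio of targeted to control fluorescence, and report that as the reduction in GFP.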